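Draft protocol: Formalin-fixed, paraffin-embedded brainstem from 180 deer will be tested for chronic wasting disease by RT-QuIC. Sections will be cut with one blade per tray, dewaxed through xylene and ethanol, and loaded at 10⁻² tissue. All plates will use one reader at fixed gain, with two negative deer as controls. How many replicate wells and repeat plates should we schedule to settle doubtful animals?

Differences between readers need not concern us, since the instrument and gain never change.

The schedule does, however, rely on repetition to settle doubt. Repetition can expose a chance event in a well, but anything acquired during sampling may reappear in every replicate and look like confirmation.

Here the shared blade could leave seeds on an uninfected deer's block, so that even fresh homogenate reacts. Fixed deer brainstem also gives occasional spontaneous reactions. In dewaxed human brain, unexplained reactions affect negatives at 10⁻² and 10⁻³ in some laboratories, so I suspect that your loading could add false diagnoses. The human settings cannot simply be borrowed, especially as early infections may need more tissue. Schedule a pilot before counting plates.

1. Remove each block's exposed face with a new blade, and take sections with another new blade.
2. Run dozens of identically processed negative deer beside known positives, including weak ones, from 10⁻² to 10⁻⁸.
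3. Cleanly recut and retest reactive negatives before choosing settings, so that you don't sacrifice sensitivity to hide contamination.
4. Adopt the one dilution with the best separation. Try 10⁻⁴ tissue (1:1,000 of a 10% homogenate) first, but let the deer results decide, and check it on independent known samples.
5. Allow four wells per animal. If only one rises, run four more, judge all eight together, and also test a clean recut.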